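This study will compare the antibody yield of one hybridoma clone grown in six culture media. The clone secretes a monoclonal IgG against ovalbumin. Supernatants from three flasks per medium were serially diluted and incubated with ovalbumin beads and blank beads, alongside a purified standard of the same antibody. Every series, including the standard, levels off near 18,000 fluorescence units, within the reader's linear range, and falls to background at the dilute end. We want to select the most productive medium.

The primary readout will be EC50. That choice would be unsafe if samples levelled off at very different heights, as polyclonal plasma can on beads. A midpoint ignores height, so such data call for the area under the curve or a single-dilution signal. Here, every flask contains the same antibody and every curve reaches the same plateau. More antibody simply moves the curve toward higher dilutions, which is what EC50 measures.

We will subtract the blank-bead signal and fit signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope), where d is the reciprocal dilution. After the usual checks of residuals and parallelism, we will use a common Top and slope within each plate.

Each supernatant's concentration will be the standard's undiluted concentration multiplied by the ratio of supernatant EC50 to standard EC50. We will compare log concentrations by one-way analysis of variance, treating the flask as the experimental unit. The choice of medium will rest on geometric mean yields and their 95% confidence intervals.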